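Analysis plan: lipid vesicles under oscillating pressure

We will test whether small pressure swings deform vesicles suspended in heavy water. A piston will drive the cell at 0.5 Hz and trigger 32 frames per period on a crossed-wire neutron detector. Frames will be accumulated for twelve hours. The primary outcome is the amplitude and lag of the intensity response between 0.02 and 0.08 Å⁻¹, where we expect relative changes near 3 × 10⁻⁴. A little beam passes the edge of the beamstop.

We will minimize the leakage, then record solvent alone with identical pressure cycling, triggering, framing and geometry, and comparable statistics. This control is essential because wire detectors can vary in step with their framing by as much as our expected response. That variation survives both accumulation and removal of the cycle mean. Leaked beam carries it along the wires to low Q, where it could imitate or cancel a deformation.

Each run will receive one overall scale factor. No frame will be normalized to the leaked beam, whose apparent transmission changes may be electronic.

For each run, we will subtract the cycle mean at every Q to obtain Z, then compute C = (2/32)ΣZ cos(2πk/32) and S = (2/32)ΣZ sin(2πk/32) over frames k. Solvent coefficients will be subtracted from vesicle coefficients before we calculate amplitude or lag, since the two contributions can differ in phase.

This assumes that the detector behaves alike in both runs. We will check that corrected averages agree between rows crossing the leak and rows avoiding it.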